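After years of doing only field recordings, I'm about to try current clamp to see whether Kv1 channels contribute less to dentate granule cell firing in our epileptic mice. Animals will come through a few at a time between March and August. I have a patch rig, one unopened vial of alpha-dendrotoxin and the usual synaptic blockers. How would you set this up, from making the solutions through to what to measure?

Compare each cell before and after 100 nM toxin, interleaving epileptic and control mice throughout so that ageing toxin and improving technique can't mimic a group difference.

1. Dissolved dendrotoxin may weaken within weeks even when frozen, hiding a real difference, so order several small dry vials and open one about every four weeks as a precaution. Reconstitute at 100 µM and store dated, single-use aliquots in low-binding tubes at -80°C. Dilute daily into ACSF with 0.1% BSA, also present during baseline. Each 30 mL application uses about 21 µg, so check your supply and recirculate if needed.
2. Use an internal containing, in mM, 130 potassium gluconate, 10 KCl, 10 HEPES, 0.2 EGTA, 4 MgATP, 0.3 NaGTP and 10 phosphocreatine, at pH 7.3 and about 290 mOsm.
3. Record at 32°C with 4 to 6 MΩ pipettes in 10 µM NBQX, 50 µM AP5 and 10 µM gabazine. Practise on spare mice first.
4. Balance the bridge, hold near -75 mV and give one-second steps in 10 to 20 pA increments. Repeat after ten minutes of toxin from the same voltage, as threshold may fall only a few millivolts. Use one cell per slice, since washout is poor, and include vehicle time controls.
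5. Make first-spike latency or rheobase your primary measure, and also record threshold, spike counts and input resistance.

A smaller toxin effect in epileptic mice would support your idea. Test that interaction with cells nested within animals, and check in each cohort that control responses match those from March. Before trusting a null result from older stock, confirm that it still works on control cells or repeat with fresh toxin.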